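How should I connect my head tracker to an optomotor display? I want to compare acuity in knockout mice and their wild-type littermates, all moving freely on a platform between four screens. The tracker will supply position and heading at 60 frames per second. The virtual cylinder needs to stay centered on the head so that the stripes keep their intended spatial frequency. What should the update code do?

Most people would copy each new head position straight to the display. However, mice appear agitated when the cylinder shifts too quickly, and sometimes a jerk moves the cylinder, which prompts another jerk. That disturbs the behavior you score, although whether it changes measured acuity is unsettled. The sudden shift probably startles them, but the trigger could instead be jumps caused by mistracking.

Set the center to the mean of the last N head positions. Don't pass stripe rotation or your scoring headings through this average. Log head and center positions with live mice, since a recording can't react, and raise N until the back-and-forth ends. One workable value is 20, a third of a second on your camera.

The price is lag. Fractional spatial frequency error is up to roughly the head-to-center offset divided by screen distance, so 6 mm at 200 mm costs about 3%.

This fix stops the cycle and gives normal acuity values, though it hasn't been shown to beat better tracking. Use the smallest N that works for both genotypes.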